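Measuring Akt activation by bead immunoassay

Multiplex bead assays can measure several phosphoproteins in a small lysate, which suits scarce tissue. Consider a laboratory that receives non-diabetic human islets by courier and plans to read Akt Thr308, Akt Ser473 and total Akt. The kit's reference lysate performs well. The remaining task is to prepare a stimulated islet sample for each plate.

IGF-1 by itself is an unreliable choice. Transported human islets often resist both IGF-1 and insulin, even without donor diabetes, partly because sustained mTOR/S6K1 activity inhibits the IRS proteins linking receptor to Akt. A more sensitive detector cannot repair that link, and extra ligand may achieve little.

The remedy is to restrain mTOR during stimulation. After overnight recovery, distribute 150 islets per milliliter of CMRL-1066 containing 10% serum and about 5 mM glucose. Treat for 90 minutes at 37°C with vehicle, 100 ng/mL IGF-1, the insulin sensitizer MSDC-0160, or both agents. Try the sensitizer at 10, 20 and 50 µM, adopting the lowest dose at which the combination clearly raises both sites.

Wash cold and sonicate in kit-compatible buffer with phosphatase and protease inhibitors. Express phospho-Akt/total Akt relative to each donor's vehicle, and confirm that phospho-S6/total S6 declines.

Support for this rescue is limited, and findings differ among laboratories. Verify locally that the combination outperforms IGF-1 alone, including a short pulse after starvation. Where ligand reliably suffices, omit the sensitizer.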